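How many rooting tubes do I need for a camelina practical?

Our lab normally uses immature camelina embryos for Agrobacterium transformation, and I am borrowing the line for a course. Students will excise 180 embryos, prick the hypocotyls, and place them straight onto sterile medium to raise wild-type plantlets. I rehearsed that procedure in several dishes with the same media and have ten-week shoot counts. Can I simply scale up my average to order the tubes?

Yes, scale it up. Divide the shoots in each rehearsal dish by the number of embryos you started in it, including any that died. Average those values and multiply by 180. At one shoot per tube, that is your expected order. Use the spread among dishes to choose a margin, and add some spares for breakage and contamination.

A rehearsal without bacteria can mislead when the real embryos will be pricked and then inoculated with Agrobacterium. Limited evidence suggests that this combination can more than double shoot formation in immature camelina embryos compared with pricking alone. Someone planning that work would need a pilot that included both steps, without selection.

Your students are moving pricked embryos directly onto sterile medium, exactly as you did. There is no inoculation, and none of the soaking or vacuum handling that accompanies it. Your rehearsal already measures the right treatment, so you need neither a multiplier nor extra groups. Have the class count shoots during elongation, and pour the rooting medium to match.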